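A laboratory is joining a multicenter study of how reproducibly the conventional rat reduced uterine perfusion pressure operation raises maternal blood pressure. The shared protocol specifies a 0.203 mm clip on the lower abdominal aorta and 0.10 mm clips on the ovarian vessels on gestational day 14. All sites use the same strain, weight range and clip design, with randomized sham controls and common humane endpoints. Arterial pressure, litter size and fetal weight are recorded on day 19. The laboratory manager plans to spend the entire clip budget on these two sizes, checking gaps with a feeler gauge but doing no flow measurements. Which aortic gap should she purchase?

The 0.203 mm aortic clip with 0.10 mm ovarian clips on day 14 is the conventional rat preparation, so I need a concrete reason before departing from it. A fixed gap constricts vessels of different diameters to different degrees, which would matter if this laboratory used larger rats or another strain. Strain, weight range and gestational day are shared, however, and the common clip design removes differences in the length of the narrowed segment. Manufacturing variation remains, and the feeler gauge addresses that.

Next I wonder whether the sham comparison isolates what the study wants. An aortic clip reduces hindquarter perfusion as well as uterine perfusion, and the sham reproduces neither. That would complicate a claim that placental ischemia alone causes the pressure rise. Here the object is the reproducibility of the conventional operation as a whole, so those effects belong to the treatment being tested. Hindlimb ischemia or complete litter resorption could remove some clipped animals before day 19, but common humane endpoints should keep losses reasonably comparable across sites, and litter size is already recorded.

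Without flow measurements, she cannot establish the exact reduction in each rat or fully explain an unusually weak response. That limits mechanistic interpretation, but arterial pressure is the outcome of interest, and fetal weight offers supporting evidence of impaired perfusion. Adjusting gaps to reach a flow target would actually give her site a different intervention from everyone else's, confounding site with procedure. For the same reason, a reserve of alternative sizes would have little use.

I am confident that she should purchase the specified 0.203 mm aortic clips, together with the 0.10 mm ovarian clips, and proceed under the shared protocol.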